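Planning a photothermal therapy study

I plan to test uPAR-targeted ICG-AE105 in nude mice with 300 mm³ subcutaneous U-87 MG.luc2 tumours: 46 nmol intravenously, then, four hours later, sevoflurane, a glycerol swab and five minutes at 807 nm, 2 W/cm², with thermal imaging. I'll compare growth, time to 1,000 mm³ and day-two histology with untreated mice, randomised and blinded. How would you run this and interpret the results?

I first wonder what the light does without dye, since blood absorbs some of the 600 J/cm² delivered. My rough estimate is a surface temperature of 40 to 45 °C. A few minutes there should do little to a 300 mm³ tumour, whereas rapid killing needs around 50 °C. Background heating will contribute, but is unlikely to control growth alone.

Glycerol also draws water from skin and reduces scattering, while sevoflurane lowers body temperature and alters perfusion. These could shift heating by a few degrees, but one brief exposure should not slow growth. ICG itself bleaches, so heating may peak early.

I would keep your dose and timing, maintain body temperature, and standardise the swab and spot size. I would add saline-injected mice given identical anaesthesia, glycerol and laser, because untreated mice measure only the benefit of the whole procedure. I expect the probe group to heat more, show day-two necrosis and reach 1,000 mm³ later, with possible regrowth from deep margins, while laser-only tumours grow much like untreated ones. That would demonstrate probe-dependent photothermal therapy. Crediting uPAR targeting specifically would also require a non-binding conjugate.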